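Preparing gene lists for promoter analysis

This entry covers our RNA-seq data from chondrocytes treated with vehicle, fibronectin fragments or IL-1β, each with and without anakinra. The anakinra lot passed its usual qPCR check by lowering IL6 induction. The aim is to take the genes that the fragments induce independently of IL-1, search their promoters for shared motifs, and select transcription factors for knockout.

1. Do not select genes merely because anakinra left them unchanged. Genes sharing a receptor can saturate at very different ligand doses, so IL6 can fall tenfold while another target stays maximal. Your motif search could end up describing the most sensitive IL-1 targets.

2. For each candidate, compare IL-1β alone with IL-1β plus anakinra. This tests blockade of that particular gene, provided the challenge covers plausible endogenous exposure.

3. Accept an IL-1-responsive gene only if anakinra brings its IL-1β response near baseline while sparing its fragment response. Label genes that resist blockade in both arms as unresolved, because the experiment could not have revealed their dependence.

4. For important unresolved genes, dilute IL-1β until their induction disappears. This shows how little residual activity you can tolerate.

5. Find a nontoxic anakinra dose that suppresses those genes against a fully inducing challenge, then repeat the fragment treatment. Only then is an unchanged response informative.

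6. Search motifs using accepted genes alone, since misclassified ones could send the knockout work after IL-1's own transcription factors.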